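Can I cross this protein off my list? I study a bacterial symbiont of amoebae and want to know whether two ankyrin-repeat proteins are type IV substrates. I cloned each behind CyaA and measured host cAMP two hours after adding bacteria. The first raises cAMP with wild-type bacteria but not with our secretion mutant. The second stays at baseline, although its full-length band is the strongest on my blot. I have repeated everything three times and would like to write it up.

Keep it on the list, and test it with CyaA fused to its C-terminus. For now its result is inconclusive.

Your design follows the sensible rule that type IV signals tend to be C-terminal. Nevertheless, certain substrates only get across efficiently when the reporter is attached at that very end. Your strong band shows that the fusion is made, but an abundant protein can still have a hidden signal, an altered fold or poor chaperone binding. All three repeats would share that defect. Nor does the first protein vouch for the design, as a common domain does not guarantee a common orientation preference.

Here is how to settle it.

1. Clone candidate–CyaA with the promoter and backbone you already use. Remove the candidate's stop codon and keep one after the reporter. For future candidates, budget both versions from the outset.
2. Include CyaA alone and an established substrate in the arrangement known to work. Hold off on deletion mapping.
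3. Verify expression, then run the old and new fusions side by side in wild type and the secretion mutant.
4. Take your baseline from amoebae without bacteria and from the reporter-only control, because published cutoffs belong to other setups. Your positive control must lose signal in the mutant before you trust any negative.
5. Give each fusion its own verdict, with no averaging. If either repeatedly exceeds baseline and drops clearly in the mutant, you have support for secretion-dependent delivery.
6. If both are expressed and stay flat while controls behave, report "translocation not detected in either orientation at two hours".

Your first protein already has a controlled positive and needs no second construct. Orientation effects are documented for very few proteins, so I cannot give you odds of a rescue. If the new fusion works, that alone will not prove an N-terminal signal.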